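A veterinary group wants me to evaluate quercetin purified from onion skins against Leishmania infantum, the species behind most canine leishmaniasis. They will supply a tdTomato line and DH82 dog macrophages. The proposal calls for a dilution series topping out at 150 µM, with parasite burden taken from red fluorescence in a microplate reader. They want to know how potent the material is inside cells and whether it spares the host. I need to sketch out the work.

Quercetin is a flavonol aglycone, so I should plan for microscopy from the outset. Its relatives galangin, fisetin and morin raise plate-reader background at tens of micromolar and hide the dose response of tdTomato L. amazonensis in RAW 264.7 cells. It isn't established that quercetin does this, or that it happens with this parasite and host. If it does, I could wrongly tell the vets their material is inactive.

First, I'll infect macrophages on chamber slides and treat for 48 hours across the whole series, leaving some infected cultures untreated. After Diff-Quik staining, I'll count the amastigotes in 200–500 macrophages from every culture.

Next comes the arithmetic. The percentage of cells infected, times amastigotes per infected cell, is the infection index. Each dose's inhibition is 100 × (1 − treated index/control index). I'll fit those values by nonlinear regression, or state that the IC50 exceeds 150 µM if inhibition never gets to half.

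In parallel I'll test the reader. The plate needs the same infected series, plus uninfected cells given quercetin or vehicle and put through identical handling. Wherever quercetin adds appreciable signal compared with the parasites, that dose's fluorescence goes out. If my counts drop while the signal stays level or increases, I believe the counts. Should the surviving doses give no IC50, I'll quote just their percent inhibition.

I won't take shortcuts around that check. A reference drug that agrees by both methods tells me nothing about quercetin's background. For the related compounds, washing and subtracting blanks don't get rid of it, though the evidence there is scant.

Finally, I'll measure DH82 toxicity over the same 48 hours and report selectivity as CC50/IC50.

I'm ordering the slides now. The vets will get a count-based IC50, and I'll use the reader for later batches only at doses that prove clean in their system.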